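To find how readily phosphate diffuses between intestinal cells, physiologists measure its passage across a sheet of gut. But transport proteins carry some across too, even when saturated. At low concentrations, the combined flow exaggerates diffusion, which reversing the gradient can expose.

To compare fatness, researchers scan mice by magnetic resonance. Germ-free mice have an enlarged gut pouch whose contents are partly read as fat, so equal scans can hide unequal animals. Each method responds to more than its intended subject.

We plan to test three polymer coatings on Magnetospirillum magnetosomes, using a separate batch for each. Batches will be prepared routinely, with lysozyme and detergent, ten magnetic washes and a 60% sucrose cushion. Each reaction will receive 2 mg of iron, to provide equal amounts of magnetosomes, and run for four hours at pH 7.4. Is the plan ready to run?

Equal totals guarantee equal amounts of a component only if nothing else contributes unevenly. Match the parts:

| Total | Intended subject | Extra contributor |
|---|---|---|
| Phosphate flow | Diffusion | Transport proteins |
| Scanned fat | Body fat | Gut contents |
| Iron | Free magnetosomes | Probably unlysed cells |

The least completely lysed batch could look the richest, yet supply the fewest free particles per reaction. Its coating might then be blamed for a poor result.

Whole cells can remain after repeated magnetic washes and the cushion, and only about 25–45% of their iron may be magnetite. At the roughly 90% lysis expected here, iron overstates free magnetosomes by a calculated 25–45% if both are recovered equally. A nominal 2 mg could supply just 1.4–1.6 mg.

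The plan therefore needs changing. Removing the gut pouch does not rescue the mouse scan, but removing cells should rescue the iron assay. Use 20 minutes of cold, pulsed sonication, aiming for over 99% lysis, and verify this by cell counts in every batch. Check the products by electron microscopy, and disrupt and purify any that contain cells before measuring out the 2 mg.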